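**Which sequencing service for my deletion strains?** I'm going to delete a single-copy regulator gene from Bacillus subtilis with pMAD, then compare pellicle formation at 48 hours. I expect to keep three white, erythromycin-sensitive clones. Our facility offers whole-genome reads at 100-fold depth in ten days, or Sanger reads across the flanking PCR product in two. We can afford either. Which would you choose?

**Best answer:** The services differ in how much of the cell's DNA they let you see, and you are trying to prove an absence. Inspecting one spot, however accurately, can only establish absence from that spot.

Sanger reads would show that the native locus has the designed deletion. Colony color and drug sensitivity would add that the vector markers are gone. None would reveal the regulator gene at another position, where, if expressed, it could push pellicle formation back toward wild type. You might then report a minor role, or none, for a gene that matters.

During pMAD deletion in B. subtilis, some clones do pick up a copy of the target elsewhere, even when the parent has just one. The evidence is limited, with no known frequency or mechanism, but it means that a correct junction and vector loss do not establish a knockout.

Of your two options, take the genome reads. Map them to the parental reference plus the vector, confirm the junction and backbone loss, and look specifically for zero reads from the deleted region amid normal surrounding coverage. Don't settle for a deletion call in the variant table.

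If ten days proves too long, Sanger will serve once you add a backbone PCR and a PCR with both primers wholly inside the deleted sequence. Run parental DNA and no-template controls, and amplify an unrelated locus from each clone. Start the pellicles only when the reads or the internal PCR show that the sequence is gone.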